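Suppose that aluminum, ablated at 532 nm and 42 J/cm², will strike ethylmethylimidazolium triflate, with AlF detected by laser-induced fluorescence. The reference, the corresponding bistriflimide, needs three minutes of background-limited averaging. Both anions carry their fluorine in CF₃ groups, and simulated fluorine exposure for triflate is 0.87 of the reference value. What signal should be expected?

The prediction requires carrying a conversion factor from one substance to another. Such factors contain the chemistry of their source, and so exaggerate resemblance. A dye-labelled RNA probe that is dim in solution can likewise be bright in a gel, probably because its quencher is chemically altered, which no calculation of dye spacing anticipates.

Here, answering 0.87 assigns bistriflimide's reactivity to triflate. That is about twelve times too high, and would make a sound instrument seem faulty.

Expect about 0.07, probably because of competing reactions or loss of AlF. No modest correction covers all anions, since tetrafluoroborate roughly equals the reference with a third of the exposure. Work from each anion's measured response. For equal signal-to-noise, triflate needs 1/0.07², or about 200, times the averaging. Allow ten hours, keep the high fluence, and alternate with the reference.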